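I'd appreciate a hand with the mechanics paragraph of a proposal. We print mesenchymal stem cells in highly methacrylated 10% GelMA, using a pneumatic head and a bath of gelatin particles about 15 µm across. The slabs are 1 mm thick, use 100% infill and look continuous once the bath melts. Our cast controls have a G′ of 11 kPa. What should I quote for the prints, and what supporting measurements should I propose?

What catches my eye is that your ink cures while surrounded by meltable particles. Some probably end up within the slab and leave microscopic pores, however continuous it looks. Such prints can be over ten times softer than castings, whereas treating them as slightly watered-down, slightly porous gels predicts only about threefold.

Quote approximately 0.6 kPa, obtained by dividing 11 kPa by 15–20. State that this gives only the order of magnitude and could be high. The factor is not well tested across inks or baths, so propose these checks.

First, make three independent batches and log extrusion pressure, because prints scatter more than castings. After release, punch 8 mm discs from prints and same-ink castings. Measure both between sandpaper-faced parallel plates at 37 °C, 1% strain and 0.1 rad/s, and adopt the resulting ratio.

Next, soak spare samples for a day in your culture medium at 37 °C and divide wet mass by freeze-dried mass. About double the cast value would fit severe softening.

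Finally, remeasure after a week, as thriving cells may soften the slabs further.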